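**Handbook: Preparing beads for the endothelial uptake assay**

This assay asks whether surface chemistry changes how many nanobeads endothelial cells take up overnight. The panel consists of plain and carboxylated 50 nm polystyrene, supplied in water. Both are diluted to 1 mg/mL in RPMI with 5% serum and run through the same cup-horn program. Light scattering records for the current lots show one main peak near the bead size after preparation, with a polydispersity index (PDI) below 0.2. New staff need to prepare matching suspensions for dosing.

A shared sonication program becomes a concern when aminated polystyrene is included, because sonication in serum-containing medium can aggregate those beads when vortexing would leave them mostly single. This panel contains only plain and carboxylated beads, and both disperse well under the program. Use it for both as usual.

1. Measure each stock in water by dynamic light scattering. A PDI below about 0.08 indicates that it has remained well dispersed in storage.
2. Dilute each stock to 1 mg/mL in the same batch of complete medium. Using one batch keeps differences between serum lots out of the comparison.
3. Sonicate for two minutes at 30 W, pulsing 20 seconds on and 20 seconds off. Keep the tube type, volume and position consistent, since these affect the energy each sample receives.
4. Measure both suspensions promptly, together with a medium blank. Serum scatters light too, and the blank helps you identify its peaks.
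5. Accept preparations with one main peak near the bead size and a PDI of about 0.2 or less. The dispersions must match because aggregates alter both delivery to the cells and uptake.
6. Confirm by electron microscopy that most beads are single. Occasional pairs or triplets are acceptable. Scattering from small particles rises roughly with the sixth power of diameter, so it overstates rare clusters.
7. Dose the cells, and hold a cell-free portion of each suspension at 37°C. Remeasure these when the exposure ends, because any drift affects how the overnight result should be read.

These settings apply to the present beads and medium. If the surface, supplier, size or medium changes, compare a vortexed aliquot with a sonicated one before carrying the program over.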